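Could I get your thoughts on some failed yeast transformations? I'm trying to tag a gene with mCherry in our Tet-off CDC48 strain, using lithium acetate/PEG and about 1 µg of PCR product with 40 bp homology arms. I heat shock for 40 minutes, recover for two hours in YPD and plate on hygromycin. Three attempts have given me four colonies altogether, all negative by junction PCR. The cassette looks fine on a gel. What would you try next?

My best bet is that 40 bp arms are giving too little targeting, made worse by a short recovery before hygromycin. I'd extend the arms to 60 bp or more and recover for four to six hours, or plate on YPD overnight and replica plate onto 200 to 300 µg/mL hygromycin. Use 3 to 5 µg of cleaned product and plate everything.

Alongside that, transform 100 ng of a CEN plasmid, ideally hygromycin resistant, into both this strain and its parent, and include a no-DNA control. The results will tell you where to go next:

- If the plasmid gives thousands of colonies but tagging fails, targeting is the problem. For a C-terminal tag, check that the forward arm ends just before the stop codon, in frame, and that the reverse arm is the reverse complement of downstream sequence. Also check whether the strain already carries an MX marker, since shared TEF promoter and terminator sequences let the cassette swap in there. If your four colonies have lost G418 resistance from a resident kanMX, that is what happened, and selecting on both drugs will exclude it.
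- If both strains transform poorly, make fresh 50% PEG, use freshly boiled and chilled carrier DNA, and harvest at an OD600 of 0.6 to 0.8 after two doublings.
- If only the Tet-off strain does badly, losing native CDC48 regulation may be making it stress sensitive even without doxycycline, however well it normally grows. Cut the 42 °C heat shock to 15 to 20 minutes and keep doxycycline out of all media.

When screening, include primers flanking the insertion site, with the parent as a control. A wild-type band confirms a true negative, whereas a blank junction PCR could just be a failed reaction.

If that round fails, build 300 to 500 bp arms by fusion PCR. You could also tag a healthy strain of the opposite mating type and cross the allele in.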